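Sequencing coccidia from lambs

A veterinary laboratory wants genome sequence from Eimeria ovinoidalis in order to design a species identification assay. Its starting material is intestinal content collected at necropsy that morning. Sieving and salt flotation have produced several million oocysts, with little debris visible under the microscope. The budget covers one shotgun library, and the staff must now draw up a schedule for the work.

The schedule should allow about five weeks between harvest and extraction. Freshly cleaned oocysts can yield plenty of DNA but almost no parasite reads. The likely explanation is that host and bacterial DNA survives flotation, then decays during storage while the oocysts protect their own. Waiting can improve nuclear coverage by a few tens of times, and most of that improvement comes well after sporulation.

Suspend the cleaned oocysts in 2% potassium dichromate on the day of collection and agitate them at about 21°C. Confirm sporulation, then continue under the same conditions. Avoid freezing, which should preserve the contaminants. At five weeks, wash away the dichromate, break the walls with 0.5 mm glass beads and extract. Organellar DNA remains a small share of the parasite total, because sporulation also quadruples the nuclear genomes.

This timing rests on limited evidence from E. tenella, so verify it for sheep coccidia. Extract a small aliquot weekly, measure parasite nuclear copies per nanogram by qPCR, and process the remainder once that value levels off.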